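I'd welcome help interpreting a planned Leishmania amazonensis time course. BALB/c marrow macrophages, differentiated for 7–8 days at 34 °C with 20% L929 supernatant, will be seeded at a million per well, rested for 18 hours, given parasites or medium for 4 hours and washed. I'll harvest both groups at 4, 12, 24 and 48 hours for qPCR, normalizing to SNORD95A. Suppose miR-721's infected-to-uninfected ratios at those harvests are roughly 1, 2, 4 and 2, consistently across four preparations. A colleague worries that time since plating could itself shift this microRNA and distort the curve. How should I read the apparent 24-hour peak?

Read it as a real, transient response to infection, with miR-721 rising to about four times the control level at 24 hours and partly subsiding by 48.

Your colleague's concern would matter if you compared every harvest with a single time-zero sample. Here each infected well is compared with uninfected cells from the same preparation that were plated, washed and harvested on the same schedule. Any drift they share divides out. If time in culture doubled miR-721 in both groups, for example, the ratio would be unchanged. For the ratio to reach four, infected cells must behave differently from uninfected cells of the same age, which is the effect you set out to measure.

Fourfold is about two qPCR cycles, comfortably above ordinary technical scatter, and the same shape in four preparations makes chance an unlikely explanation. Given your sampling intervals, the exact maximum lies somewhere between 12 and 48 hours, so report that induction was greatest at 24 hours among the times tested.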